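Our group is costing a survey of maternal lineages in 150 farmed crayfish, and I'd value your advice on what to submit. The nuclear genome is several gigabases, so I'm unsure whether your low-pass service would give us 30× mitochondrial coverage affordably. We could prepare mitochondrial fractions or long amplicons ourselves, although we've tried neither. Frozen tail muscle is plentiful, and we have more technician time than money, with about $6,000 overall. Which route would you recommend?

I'd make long amplicons, which put your technician time to good use and need very little sequencing. You have $40 per animal, and library preparation will probably be the largest cost.

Extract total DNA from about 20 mg of muscle and design two to four overlapping amplicons of 5 to 9 kb from your species' mitogenome. Start with a long-range polymerase, 10 to 50 ng of template and 30 cycles. Check products on a gel, clean them, pool equimolarly per animal and submit about 200 ng. Around 20 Mb each is ample, and long products reduce the risk of amplifying nuclear mitochondrial copies, which are well known in crayfish. Try eight animals first, and give the control region its own shorter amplicon if it fails.

Low-pass sequencing could still compete, because coverage depends on the mitochondrial read fraction. For 30×, you need about 0.5 Mb of mitochondrial sequence, which means 0.5 Gb per animal at 0.1%, or 5 Gb at 0.01%. Sending us four total DNA samples would measure this and should provide a reference for primer design. If the resulting quote fits your budget, skip the PCR.

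I wouldn't prepare mitochondrial fractions, since frozen muscle enriches inconsistently. Farmed stocks often have few maternal lineages, so choose pilot animals from different sources.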